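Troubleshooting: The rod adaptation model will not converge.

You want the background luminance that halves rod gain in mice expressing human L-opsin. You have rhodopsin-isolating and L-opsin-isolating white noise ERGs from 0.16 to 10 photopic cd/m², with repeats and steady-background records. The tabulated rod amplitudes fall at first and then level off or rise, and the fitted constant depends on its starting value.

Most people first add an offset or loosen the fitting bounds. Neither helps if the brighter points measure a different waveform. At about 2.5 to 10 cd/m², rhodopsin stimulation can yield an inverted cone-like response, nearly as large as the L-opsin response. A trough-then-peak search records its dip near 40 ms as the rod N1.

1. Recompute the impulse responses against pigment excitation, because an individual LED may run in counterphase.
2. Compare each rhodopsin trace with identically processed noise, the dimmest rod trace and the negated L-opsin trace at that luminance. Use signed correlation, since r² conceals polarity.
3. Refit using only levels with the rod shape, which has a trough near 32 ms and a peak near 60 ms.
4. Plot inverted traces separately, without flipping them or scoring them as zero.

If too few levels remain, record more dim backgrounds before quoting a constant. Findings differ between laboratories, so check whether and where your traces reverse. Repeats may agree poorly near 2.5 cd/m².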